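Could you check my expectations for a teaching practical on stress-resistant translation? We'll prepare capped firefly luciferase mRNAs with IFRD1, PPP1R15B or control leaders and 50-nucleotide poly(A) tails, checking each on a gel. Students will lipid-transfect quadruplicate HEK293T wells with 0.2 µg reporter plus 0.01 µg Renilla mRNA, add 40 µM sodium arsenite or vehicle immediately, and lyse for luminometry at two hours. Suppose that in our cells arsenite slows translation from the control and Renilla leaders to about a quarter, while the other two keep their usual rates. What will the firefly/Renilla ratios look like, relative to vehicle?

Expect the control firefly/Renilla ratio to stay near 1 relative to vehicle, and the IFRD1 and PPP1R15B ratios to rise roughly fourfold.

With the control leader, both luciferases fall to a quarter, so the change cancels. With the resistant leaders, firefly holds steady while Renilla falls, giving 1 divided by 0.25. Arsenite goes in with the RNA, so little luciferase accumulates before the stress takes hold.

Endpoint light does also depend on how long the mRNAs stay active. To change this pattern, however, arsenite would have to alter their lifetimes severalfold and differently between reporters. Capped, polyadenylated mRNAs generally remain productive for hours, and part of your two-hour window is spent on delivery. Each construct is also compared with itself in vehicle, which cancels its baseline stability. Decay should therefore have little effect.

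Have students plot the raw signals beside the ratios, so they can see that the fourfold rise comes from Renilla falling while the resistant reporters carry on at their usual rate.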